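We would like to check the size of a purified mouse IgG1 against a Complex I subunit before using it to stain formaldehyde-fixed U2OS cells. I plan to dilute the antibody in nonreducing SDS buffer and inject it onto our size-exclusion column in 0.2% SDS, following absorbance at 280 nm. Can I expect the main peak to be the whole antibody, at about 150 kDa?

Yes. Assembled size misleads when a complex depends on added crosslinks to get through SDS and does not come through intact. Complex I from formaldehyde-fixed U2OS cells, for example, elutes mostly as monomers. Your sample is the antibody itself, whose heavy and light chains are already joined covalently by disulfide bonds. Nonreducing SDS leaves those bonds in place, so no fixation or survival test is needed.

Run it as planned, with size standards in the same buffer, and assign the main peak to intact IgG.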